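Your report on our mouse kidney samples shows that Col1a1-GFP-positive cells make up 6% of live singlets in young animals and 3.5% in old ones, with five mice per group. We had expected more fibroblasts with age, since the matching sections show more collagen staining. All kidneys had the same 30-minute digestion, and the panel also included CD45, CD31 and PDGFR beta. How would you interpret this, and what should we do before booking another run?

My best bet is that the old kidneys released fewer of their fibroblasts. Collagen-rich tissue digests more slowly, so a fixed 30 minutes can leave them on the strainer. I wouldn't conclude that fibroblasts decline with age.

The next possibility is dilution, since old kidneys accumulate leukocytes. In the existing files, recalculate GFP-positive cells as a share of CD45-negative, CD31-negative cells for each mouse. If the gap closes, dilution is the likely explanation. Also check GFP intensity within the PDGFR beta-positive population. Preserved stromal frequency with dimmer GFP would suggest lower Col1a1 transcription, which is plausible because collagen can accumulate through slower turnover.

Before booking, count GFP-positive and PDGFR beta-positive cells per area in the matching sections, using anti-GFP and a far-red secondary to limit interference from autofluorescence. Equal or higher counts in old kidneys would point to recovery or dilution, while lower counts would support a real decline.

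If recovery looks responsible, pilot 30, 45 and 60 minute digestions on weighed portions from one young and one old kidney. Add counting beads to obtain cells per milligram, and inspect the strainer residue for green cells. Choose one duration for both ages at which yield plateaus and viability holds. If recovery stays uneven, use imaging for abundance and flow for phenotype.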